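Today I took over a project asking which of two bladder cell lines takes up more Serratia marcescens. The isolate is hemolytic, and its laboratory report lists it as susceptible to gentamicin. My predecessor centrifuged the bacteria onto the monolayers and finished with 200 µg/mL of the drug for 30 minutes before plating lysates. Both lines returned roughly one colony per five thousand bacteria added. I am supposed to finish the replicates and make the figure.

What does "susceptible" actually promise me? It describes growth inhibition overnight, whereas I need essentially complete killing in half an hour. At 0.02% recovery, a tiny surviving fraction stuck to the cell surface could account for every colony. Further replicates would simply repeat that error.

My first experiment therefore has no bladder cells. Tubes of assay medium get the whole inoculum plus gentamicin at 0.2, 0.5, 1 or 2 mg/mL. After 30 minutes at 37 °C, I'll wash the bacteria and spread all of each tube, adopting the lowest dose that is reliably sterile. I'm going that high because Bordetella bronchiseptica can take around 1 mg/mL, though I have no such figure for Serratia. Input multiplied by the surviving fraction estimates my background, which must sit far below my smallest count.

Hemolysis also makes me wary of membrane damage. The more fragile line could admit antibiotic and appear to ingest less. I'll skip centrifugation and require lactate dehydrogenase release to match each line's uninfected wells. Differential staining of surface and internal bacteria will check the final ranking.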